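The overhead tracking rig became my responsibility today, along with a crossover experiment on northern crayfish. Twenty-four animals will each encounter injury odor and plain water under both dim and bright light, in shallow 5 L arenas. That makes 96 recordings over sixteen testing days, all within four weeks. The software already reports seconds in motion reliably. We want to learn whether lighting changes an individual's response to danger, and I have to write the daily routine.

A track records how an animal reacts to whatever was in the syringe that day. When I subtract one of its sessions from another, its own tendencies cancel, but differences between odor preparations remain. Daily dissections would put donor variation into every lighting comparison and cost sixteen crayfish.

I can use three instead, because wound rinse keeps working for roughly a month if frozen promptly. Diluting it will give me ample volume.

In one sitting, I will chill three donors of mixed sex for ten minutes and kill them with a midline split, using no chemical anesthetic. Each gets five cross-sections, through the two claw palms and three abdominal joints. Washing both sides of every cut with 10 mL of water apiece gives 300 mL altogether. I will filter it, mix it, and put 10 mL tubes straight into the −20°C freezer, leaving plenty of spares.

On a recording day, one thawed tube plus 90 mL of water gives me one donor per liter. I have about 3.5 hours to use it before throwing out the rest. The dose is 20 mL per 10 L, so my arenas need 10 mL, passing within about 5 cm of the animal. Multiplying concentration by dose volume and dividing by arena volume gives 0.002 donors per liter, about ten times a level that should still work.

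Food odor goes in before each of the two five-minute recordings, since the camera cannot detect slowing in a motionless animal. I will require 30 seconds of baseline movement and export (after − before)/before.

Frozen cue has not worked for everyone, and this dose could disguise some weakening. I will verify that my thawed batch scores below water, then counterbalance session order and watch that gap throughout. I cannot assume that refrozen or older tubes work.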